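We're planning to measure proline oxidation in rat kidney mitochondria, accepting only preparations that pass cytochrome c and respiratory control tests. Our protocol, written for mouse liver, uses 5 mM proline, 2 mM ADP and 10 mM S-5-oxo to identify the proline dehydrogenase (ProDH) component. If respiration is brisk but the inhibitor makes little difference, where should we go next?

Most people would blame damaged mitochondria, but your acceptance tests cover that. I'd look at the transfer of a blocking agent to a new organ and species. Its effectiveness may not travel with the protocol, and an enzyme that escapes inhibition is easily mistaken for one that isn't needed.

You could therefore dismiss ProDH in rat kidney without ever having blocked it. In mice, 10 mM S-5-oxo slows proline respiration in liver mitochondria but hardly touches kidney, for no established reason, whereas tetrahydro-2-furoic acid (THFA) inhibits both. That rats behave similarly is only a suspicion, but resistance alone won't exclude ProDH.

Try 2, 5 and 10 mM THFA at constant proline, and test your S-5-oxo on mouse liver as a positive control. Since THFA also needs validating in rats, permeabilize your mitochondria with alamethicin and assay ProDH directly, using matched doses of both compounds. If ProDH drives the respiration, a compound that suppresses the enzyme should lower oxygen uptake too.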